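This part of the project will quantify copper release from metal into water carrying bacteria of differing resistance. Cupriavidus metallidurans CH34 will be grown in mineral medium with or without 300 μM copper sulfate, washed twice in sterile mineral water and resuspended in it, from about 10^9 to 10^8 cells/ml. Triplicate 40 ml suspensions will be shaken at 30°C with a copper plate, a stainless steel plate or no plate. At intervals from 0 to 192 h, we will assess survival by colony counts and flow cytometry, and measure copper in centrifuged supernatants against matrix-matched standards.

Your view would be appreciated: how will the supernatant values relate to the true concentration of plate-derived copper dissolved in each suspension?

The supernatant values should closely match the dissolved, plate-derived copper concentration. Carryover from the 300 μM pretreatment might seem a concern, but two washes, each leaving roughly 2% of the liquid, followed by tenfold dilution would leave only about 0.01 μM. Cells may release some bound copper, but at this density that should be small beside the micromolar to tens of micromolar levels roughly expected from a plate. The pretreated steel and no-plate suspensions share that background and will measure it directly. Centrifugation removes cells and their bound copper, as a dissolved measurement requires, and matrix-matched standards account for the mineral water. The measurement is sound as proposed.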